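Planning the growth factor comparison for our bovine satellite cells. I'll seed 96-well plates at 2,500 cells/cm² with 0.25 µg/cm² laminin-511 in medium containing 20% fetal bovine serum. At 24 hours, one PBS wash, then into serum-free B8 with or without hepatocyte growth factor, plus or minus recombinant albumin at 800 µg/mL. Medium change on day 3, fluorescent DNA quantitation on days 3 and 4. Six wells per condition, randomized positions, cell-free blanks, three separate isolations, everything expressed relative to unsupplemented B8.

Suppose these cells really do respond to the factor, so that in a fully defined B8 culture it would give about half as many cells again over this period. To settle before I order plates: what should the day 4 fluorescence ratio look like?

DNA fluorescence tracks cell number once blanks are subtracted, provided the signal is in the linear range. I start with about 800 cells per well, so confluence shouldn't cap growth by day 4.

Could serum left from seeding support growth and hide the response? Assuming 100 µL volumes and roughly 5 µL left at each aspiration, the wash and medium addition reduce 20% serum to about 0.05%, and day 3 dilutes it again. An adsorbed film will survive, but at roughly 0.1 µg per well it is mostly albumin and attachment proteins, on a surface already given laminin. To mask the response, it would have to supply days of near-maximal growth stimulation. That is implausible for such a trace beside the insulin and FGF2 already in B8, and every well shares it.

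**I expect a day 4 ratio of about 1.5 for hepatocyte growth factor over unsupplemented B8**, with day 3 somewhat lower. In the albumin arms, I'll read the factor's effect against albumin alone. Order the plates.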